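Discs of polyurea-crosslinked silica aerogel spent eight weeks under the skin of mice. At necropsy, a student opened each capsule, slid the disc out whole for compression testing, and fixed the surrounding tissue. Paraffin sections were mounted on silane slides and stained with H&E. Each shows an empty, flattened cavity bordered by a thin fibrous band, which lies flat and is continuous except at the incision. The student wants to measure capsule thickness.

**1. When does an empty space in an aerogel specimen point to the slide coating?**

It does so when the aerogel was still in the tissue at embedding. The material survives paraffin processing and sectioning, but readily comes off silane, poly-L-lysine and Superfrost slides early in staining. Such blocks should be recut onto egg albumin-coated glass.

**2. Does that explain these cavities?**

No. The discs went for compression testing before the tissue was fixed, so no implant ever reached a slide. Each cavity is simply the pocket that a disc was taken from. The tissue has adhered well to silane, and recutting onto another coating would recover nothing.

**3. How should the student proceed?**

The student should use the existing slides in the ordinary way. With a calibrated scale, measure perpendicular to the capsule's inner surface at evenly spaced points, avoiding the incision and any obliquely cut stretches. Average the readings for each mouse, and state in the report that the discs were removed before fixation.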